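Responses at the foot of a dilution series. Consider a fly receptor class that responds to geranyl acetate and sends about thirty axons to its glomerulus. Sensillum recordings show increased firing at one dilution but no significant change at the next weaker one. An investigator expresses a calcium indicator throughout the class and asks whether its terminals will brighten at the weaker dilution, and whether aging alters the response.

Such recordings often result when a few evoked spikes are buried in spontaneous activity. The terminals may nevertheless brighten detectably, because imaging combines all thirty axons, improving signal-to-noise over one cell by up to √30, or about 5.5. Correlated firing and optical noise reduce this gain, and direct evidence is sparse.

To test it, average whole-glomerulus ΔF/F over presentations in each fly, checking for a rise above solvent that increases with dose. Compare spike dose-response curves across ages before inferring altered sensitivity, because synaptic changes can also affect terminal calcium.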